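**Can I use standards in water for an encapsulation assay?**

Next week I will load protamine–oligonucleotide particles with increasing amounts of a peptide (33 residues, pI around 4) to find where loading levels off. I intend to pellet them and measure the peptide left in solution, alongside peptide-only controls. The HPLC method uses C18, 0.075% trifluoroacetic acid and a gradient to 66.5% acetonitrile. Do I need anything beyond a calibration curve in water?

Yes, you need blanks after concentrated injections. A peptide matching yours is reported to carry over under those conditions, most noticeably at high concentration with little or no protamine. Your top standards and peptide-only controls are therefore the likeliest sources. Their residue would count as free peptide in the next supernatant, making encapsulation look too low.

Extending the gradient is the obvious move, but the problem reportedly remains at 98% acetonitrile. I would proceed like this:

1. **Test without protamine first.** It may coat the system, so do this before running formulations. Get a clean blank, then inject your highest standard and a water blank.
2. **Follow with 75 µg/mL protamine alone.** This could release peptide that the water left in place.
3. **Repeat with a spiked standard.** Wait until both blanks run clean, then use the same standard containing 75 µg/mL protamine.
4. **Compare the sequences.** Spiking is worthwhile if evident carry-over becomes negligible or the standard's area goes up, provided the mixture is clear and the peaks are resolved. The two compounds reportedly separate well.
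5. **Remove the particles.** One workable preparation is to spin for 2 hours at 20,817 g and 4 °C, transfer the supernatant, and repeat that spin.
6. **If step 4 passed, spike everything.** Add 75 µg/mL protamine to all standards, controls and separated supernatants, allowing for dilution. Supernatants with their own protamine will still contain more in total than the standards.
7. **Look for cloudiness.** The peptide at 100 µg/mL in water stays clear even with 300 µg/mL protamine. Free oligonucleotide, however, forms particles with only about a fifth of its mass in protamine.
8. **Confirm recovery.** Add a known amount of peptide to one real supernatant and check that you measure the increase.

I can't promise that this removes every trace or outperforms other fixes. If the spike fails these checks, keep your water standards, try needle washes and run blanks until clean. If it passes, build your loading curve from spiked standards and supernatants, with blanks after the strong ones.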